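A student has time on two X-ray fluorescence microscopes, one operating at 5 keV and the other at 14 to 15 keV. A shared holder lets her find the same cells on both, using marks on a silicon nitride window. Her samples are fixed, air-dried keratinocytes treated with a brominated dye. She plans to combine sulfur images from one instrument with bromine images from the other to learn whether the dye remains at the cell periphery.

**Question 1. Which instrument should she visit first, and why?**

She should complete all bromine imaging on the high-energy instrument first. Even fixed, dried cells can shrink at 5 keV, so peripheral dye imaged afterwards could fall within the earlier sulfur boundary and suggest penetration. The window marks correct for moving the holder, but they cannot restore a deformed cell. Dose is a possible cause, being about an order of magnitude greater at 5 keV than at 15 keV for the same photons per area.

**Question 2. How should she run the two sessions?**

She photographs every chosen cell before irradiation and reserves others for setting focus and dwell on each microscope. She selects the lowest energy that yields a strong bromine peak, above its absorption edge near 13.5 keV, and maps all her cells with full spectra saved. If these data reveal the boundaries, she can cancel the other session. If not, she transfers the holder and images sulfur with the briefest dwell that defines an edge, since the cells remain vulnerable while that image is acquired.

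**Question 3. How can she tell whether the combined image is trustworthy?**

Evidence for shrinkage is qualitative and inconsistent between facilities, so she must check her own cells. She rephotographs them, compares lengths and widths, and looks for warping in the slow raster direction. She then fits the spectra, aligns the window marks, and compares the sulfur boundary with zinc or another native signal from the first instrument. A mismatch exceeding about one beam width calls for less dose, or for a boundary taken from the first session or the initial photograph.

A lead label would require another step, because Pb Mα (2.35 keV) overlaps S Kα (2.31 keV). She would subtract Pb Lα, scaled against a sulfur-free standard, only where the images aligned, and otherwise rely on phosphorus.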